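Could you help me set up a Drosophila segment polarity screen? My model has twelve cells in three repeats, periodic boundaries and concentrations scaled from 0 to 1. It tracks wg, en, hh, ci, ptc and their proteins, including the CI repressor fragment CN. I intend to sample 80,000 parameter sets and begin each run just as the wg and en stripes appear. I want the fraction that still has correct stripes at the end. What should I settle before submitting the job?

Settle the starting state first. Embryos express ci and ptc before en. If you seed the stripes and zero everything else, WG can activate en before CN accumulates, trapping cells in the wrong state even when the parameters could hold the pattern. You might find only about a sixth as many successes. Adding a little noise to the zeros will not expose this.

Do the following anew for every parameter set.

1. Confirm from expression data what is already present. Here that includes ci, CI, CN, ptc and PTC. Exclude anything truly absent or whose induction you are testing.
2. Write those five equations for one cell with EN = HH = 0, set the derivatives to zero and solve. Use a root finder, since oscillations can make an integration endpoint misleading, and try several guesses to check uniqueness.
3. Copy the solution into every cell outside the en stripes, including wg cells. Leave these species at zero in en cells, where EN represses ci. This background provides most of the benefit.
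4. In each repeat, set wg = WG = 1 in one cell and en = EN = 1 in its posterior neighbor. Everything remaining, including hh, starts at zero.
5. If you wish, replace the WG pools with the steady state of their linear transport and decay equations, holding wg at 1 in its stripe. Expect little extra gain.

Then test whether each set could hold the pattern by comparing steady-state levels with the half-maximal constants K. Intracellular WG must exceed K for wg autoactivation in the wg cell and stay below it in the neighbor, counting imported WG. Extracellular WG reaching the en cell must exceed K for en activation. CN in cells without EN must exceed K for en repression. If many sets pass but fail in simulation, suspect the start.

Finally, report success from both the zero and equilibrated starts on the same sets. The sixfold guide comes from a single model, steady state only approximates the embryo, and a closer start makes success easier.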